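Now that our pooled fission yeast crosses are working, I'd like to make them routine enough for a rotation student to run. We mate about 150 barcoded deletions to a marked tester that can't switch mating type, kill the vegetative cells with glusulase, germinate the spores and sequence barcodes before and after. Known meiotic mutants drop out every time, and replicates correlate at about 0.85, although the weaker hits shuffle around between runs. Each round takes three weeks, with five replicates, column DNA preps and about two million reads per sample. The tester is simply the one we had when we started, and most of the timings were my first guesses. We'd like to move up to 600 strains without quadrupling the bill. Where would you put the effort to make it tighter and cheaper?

I'd put the effort into the mating step, since variable mating and spore recovery probably cause the shuffling. Run one pilot comparing your tester with two other stable heterothallic strains, harvesting at two, three and four days. Choose the combination where viable spore yield is high and has plateaued, and check glusulase killing on unmated cells.

Then run all 600 together with three independent matings, at least 1,000 viable spores per strain and a short, fixed outgrowth, so growth differences don't masquerade as hits. About 600,000 reads per sample is plenty. Replace columns with lithium acetate/SDS preps after one side-by-side comparison.

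For the student, freeze single-use aliquots of pool and tester, include neutral and known meiotic controls, and set a minimum spore yield before sequencing. Retest weak hits in a small pool.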